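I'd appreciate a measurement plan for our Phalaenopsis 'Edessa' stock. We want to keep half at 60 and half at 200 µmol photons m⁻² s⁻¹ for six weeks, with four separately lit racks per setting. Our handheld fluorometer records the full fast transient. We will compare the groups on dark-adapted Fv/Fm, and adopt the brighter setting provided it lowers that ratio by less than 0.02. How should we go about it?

The ordinary comparison will serve you well. Growth light complicates matters when the outcomes are JIP-test fluxes per reaction centre. Estimated excitation sharing between photosystem II units is greater in low-light 'Edessa', and correcting for it can change the direction or significance of those flux differences. Your decision rests on Fv/Fm, which that correction does not alter, so you have no need of it.

Here is how I would proceed.

1. Assign light settings and plants to racks at random. Check the light at leaf height, and keep temperature, feeding and watering alike.

2. Choose the same leaf position on every plant, such as the youngest fully expanded leaf, so that age doesn't get mixed up with treatment.

3. At six weeks, measure at a consistent time of day, alternating between treatments. Dark-adapt each spot for about 30 minutes, avoiding the midrib and any damaged tissue.

4. Apply a saturating pulse with the same instrument settings throughout. Look over the traces for detector overload or a slipped clip, and repeat faulty readings on a freshly dark-adapted spot.

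5. Calculate Fv/Fm = (Fm − F0)/Fm, where F0 is the initial fluorescence and Fm is the maximum. The instrument's exported value is fine. Unstressed leaves generally sit near 0.8.

6. Average the plants within each rack. The rack receives the light treatment, so you have four replicates per setting.

7. Subtract the bright mean from the dim mean, and calculate a 95% confidence interval from the rack averages. An interval is useful because a nonsignificant test alone wouldn't show that any loss is small.

If the upper end of that interval is below 0.02, adopt the brighter setting. If the whole interval is above 0.02, stay with the dimmer one. If it straddles your limit, add replicates before switching.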